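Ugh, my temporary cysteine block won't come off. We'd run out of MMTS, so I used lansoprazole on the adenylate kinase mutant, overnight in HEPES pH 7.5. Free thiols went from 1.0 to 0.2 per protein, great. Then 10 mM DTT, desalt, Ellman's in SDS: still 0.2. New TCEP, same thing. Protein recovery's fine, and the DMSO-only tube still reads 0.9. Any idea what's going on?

My best bet is that lansoprazole has capped your cysteine as a thioether, which neither DTT nor TCEP will remove. The familiar reversible disulfide comes from the acid-activated drug. Overnight at pH 7.5, the thiol may instead attack the benzimidazole directly, displacing the sulfoxide half of the molecule. Your DMSO control argues against ordinary air oxidation.

The quickest test is intact LC-MS on the treated, reduced protein alongside that control. In order of likelihood, I'd look for these:

- A gain of about 116 Da fits the benzimidazolyl thioether. I wouldn't expect any protein-friendly treatment to reverse it, so start with fresh protein.
- A gain of about 351 Da fits the usual disulfide, surviving because it's buried. SDS in the Ellman's assay wouldn't help if the protein was folded during reduction. You'd need to reduce it unfolded, then refold.
- A gain of 32 or 48 Da suggests drug-promoted oxidation to sulfinic or sulfonic acid, which also means starting again.

Without MS, treat an aliquot with 20 mM DTT in 6 M guanidine, pH 8, for an hour at 37 °C. Desalt thoroughly into guanidine with 1 mM EDTA and run Ellman's in that buffer, leaving out SDS because it will precipitate. Include the DMSO sample and a protein-free blank to catch DTT carryover. If you still get 0.2, write the batch off.

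For the repeat, I'd wait for MMTS or use the DTNB you already have. Give freshly reduced, desalted protein a 10- to 20-fold excess for 30 to 60 minutes at room temperature, pH 7.5, then desalt. You can follow blocking at 412 nm, and 10 mM DTT should remove the cap within 30 minutes, releasing the yellow colour again. If that cap is too bulky, 1 to 5 mM sodium tetrathionate gives a smaller reversible one. Take a small aliquot through the whole cycle, including an activity assay, before committing the rest.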